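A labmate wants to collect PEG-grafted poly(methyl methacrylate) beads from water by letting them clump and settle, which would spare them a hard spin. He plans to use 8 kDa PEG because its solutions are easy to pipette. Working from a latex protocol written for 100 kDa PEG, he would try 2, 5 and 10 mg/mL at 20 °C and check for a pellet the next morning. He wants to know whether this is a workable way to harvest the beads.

This plan could reject a usable method simply by adding too little polymer. With PEG-grafted polystyrene, 2–8 kDa PEG appears to need some 40–50 times more mass than 100 kDa PEG. The factor may be different for his beads, so he should search widely instead of multiplying by a fixed number.

I would make a 300 mg/mL stock and test final doses of 15, 40, 80 and 150 mg/mL, all at 20 °C and at the bead concentration he means to harvest. A sample without PEG and samples with 1, 3 and 6 mg/mL of the 100 kDa grade belong in the same rack. An overnight pellet check could overlook early clustering, so he should also use a microscope and allow up to two weeks.

If the long chains alone bring the beads together, the first thing to try is more 8 kDa PEG, up to about 300 mg/mL from a stronger stock. Once he has clusters, he should refine the dose and harvest at the lowest one that settles in a convenient time and redisperses on dilution.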